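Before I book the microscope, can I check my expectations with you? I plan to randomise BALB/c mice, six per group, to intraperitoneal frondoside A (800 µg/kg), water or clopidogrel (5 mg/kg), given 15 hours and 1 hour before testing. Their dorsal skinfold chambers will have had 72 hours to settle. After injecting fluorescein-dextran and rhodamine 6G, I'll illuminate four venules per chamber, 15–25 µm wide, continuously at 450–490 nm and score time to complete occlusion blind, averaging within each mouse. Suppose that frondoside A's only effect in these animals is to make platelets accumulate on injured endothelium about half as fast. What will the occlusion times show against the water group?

I start with what sets the clock. Blue light excites the circulating fluorescein, reactive oxygen species injure the endothelium, and platelets accumulate until the lumen closes. In venules this small, that accumulation should account for much of the time to occlusion, so halving its rate should show up directly.

I wonder whether the groups could differ in width or flow before the light goes on. A 25 µm vessel has nearly three times the cross-section of a 15 µm one, and flow affects platelet delivery, so individual times will scatter. To hide or imitate a twofold effect, though, one group would need consistently and substantially different vessels. The mice are randomised, the width range is restricted, four venules are averaged per animal, and the chambers have had three days to recover. Under your supposition, the compound also has no effect on vascular tone or flow. That leaves chance imbalance, which should be small beside the effect, and baseline diameters and velocities would show it.

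I also ask whether continuous illumination could overwhelm the difference. There is an initial delay while injury develops, which slower platelet accumulation would not lengthen. If that took roughly a fifth of the control time, the ratio would be 1.8 instead of 2. Continuing injury could trim it a little further, but the plug still has to be built from platelets, so I see no reason for the difference to vanish.

I therefore expect clearly longer occlusion times with frondoside A, approaching twice those of the water group, with clopidogrel also prolonging them. I would book the microscope, keep the dye dose and illumination constant, and allow an observation window of at least three to four times the usual control time, recording any vessels still open as censored.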